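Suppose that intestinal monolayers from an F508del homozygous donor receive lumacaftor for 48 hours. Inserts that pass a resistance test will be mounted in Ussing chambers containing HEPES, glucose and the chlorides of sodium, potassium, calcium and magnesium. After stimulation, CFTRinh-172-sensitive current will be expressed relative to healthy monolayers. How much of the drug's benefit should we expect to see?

Leaky monolayers are the usual fear, but the resistance test screens those out. More significant is that the cells must perform in a fluid with very few ingredients. Living systems given energy without some supporting substance work below capacity, and the shortfall is easily blamed on them. Yeast grown in diluted salts can seem poor protein producers because their product is degraded, possibly when nitrogen runs short.

Here the lean medium is the bath, and the blame would fall on lumacaftor. Which omission matters has to be learned by experiment. In airway and rat thyroid epithelia, phosphate-free solutions leave only about a quarter to two-fifths of the lumacaftor-rescued current. Wild-type current is not detectably changed, so dividing by it preserves the error. For intestine, an underestimate is therefore a reasonable suspicion, of unknown size.

Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to both baths, reducing KCl to allow for their 4.9 mM potassium. Retain apical sodium, without which the enhancement disappears. Then compare matched inserts with and without phosphate. A ratio above one for corrected cells, and near one for healthy cells, would confirm the suspicion.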